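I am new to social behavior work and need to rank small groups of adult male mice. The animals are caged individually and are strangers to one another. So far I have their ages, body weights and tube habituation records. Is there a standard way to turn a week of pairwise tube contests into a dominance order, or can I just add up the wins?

Tube contests seem to reveal existing relationships much better than they create new ones. Strangers meeting only there will probably still be swapping places after a week, although adding wins always produces a ranking.

Let relationships form first. Match non-littermates within two weeks of age and about two grams, housing them alone from five to seven days beforehand. Give every pair two resident-intruder sessions, one in each home cage, lasting 30 to 60 minutes under dim red light. Divide each male's defensive time (fleeing, avoiding, curling up, upright fending) by the pair's total. A large share predicts low rank, whereas attacks and matched weights are poor guides.

Then hold two tube round robins a day, the second in reverse order, for seven days or more. Ranks and pairwise winners should repeat more often than in coin-flip simulations, and the order should survive four consecutive round robins.

Do run those checks, because support comes from one lab's C57BL/6J males and findings elsewhere are mixed.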